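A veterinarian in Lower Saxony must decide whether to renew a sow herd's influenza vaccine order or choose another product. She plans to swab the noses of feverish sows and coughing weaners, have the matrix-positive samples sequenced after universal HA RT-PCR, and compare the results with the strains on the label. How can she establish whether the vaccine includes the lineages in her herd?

Work backwards from the order. The vaccine comparison uses a list of lineages, and that list contains only viruses whose HA could be typed. Any positive swab without a result might hold the lineage that the vaccine lacks.

Such gaps can be the majority. There is a universal HA set that yields no reliable sequence from most positive European pig swabs, and it may not be the only one. Because strong positives fail too, sampling the heaviest shedders does not solve the problem.

What does help is giving each lineage its own primer pair and changing the cycling. That combination, the pan-HA-SIV pool, fills about two of every three gaps. It works across all four European lineages as they circulated in 2015–2016, but fills few gaps above matrix Cq 30. Weak swabs thus need another route, which leads to this procedure.

1. Test all positives by lineage-specific multiplex RT-qPCR, which copes with low loads. Mismatches make it miss some viruses, so sequence every untyped swab, along with examples of each lineage found.

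2. Mix the pool's pairs for avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. Allow 5 pmol of each primer per 25 µL one-step RT-PCR with SuperScript III and Platinum Taq.

3. After 30 min at 48°C and 2 min at 94°C, apply 45 cycles of 94°C for 30 s, 55°C for 30 s and 68°C for 40 s, then 2 min at 68°C. Run positive and no-template controls, and confirm that the herd's strong swabs read well, since today's viruses may behave differently.

4. Assign the 180–230 bp cleavage-site sequences to lineages. Retain any additional lineage detected by RT-qPCR, as the pool sometimes reports only one member of a mixture.

5. Compare the combined list with the label. This establishes a lineage match, while closer matching requires full-length HA and antigenic testing.

She should request the pool on the submission form, renew if the product includes every lineage found, and review the alternatives if it omits one.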